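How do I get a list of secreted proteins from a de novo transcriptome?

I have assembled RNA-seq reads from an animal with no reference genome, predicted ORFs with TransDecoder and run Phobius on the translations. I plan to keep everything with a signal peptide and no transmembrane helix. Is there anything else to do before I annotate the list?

Best answer: Before discarding proteins that have an N-terminal helix but no signal peptide, trim them to the nearest methionine upstream of that helix and rerun Phobius. TransDecoder can begin translation ahead of the true start codon. The surplus residues push a signal peptide inward, where Phobius may call its hydrophobic core a transmembrane helix, so your filter would reject a secreted protein.

Include both complete and 5′-partial ORFs. Try helices beginning within about 70 residues, an untested window that you should widen if rescues remain common at its edge. Record each trim, and accept it only if a signal peptide appears. If there is no upstream methionine, mark the protein unresolved. Merge the rescues with your original positives, and only then remove proteins with remaining helices.

Keep the rescues flagged, because the evidence for this correction is thin and a trimmed membrane anchor can mimic a signal peptide. Check that homologs begin near the new start, and confirm the cleavage site with a second predictor.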